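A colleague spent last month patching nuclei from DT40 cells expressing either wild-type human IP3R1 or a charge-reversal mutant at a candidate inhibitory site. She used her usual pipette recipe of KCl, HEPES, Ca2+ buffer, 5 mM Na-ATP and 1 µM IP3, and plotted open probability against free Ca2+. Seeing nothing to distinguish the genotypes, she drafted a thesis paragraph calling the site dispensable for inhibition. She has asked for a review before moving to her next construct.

Matching curves arise either when a mutation does nothing or when the recording solution conceals what it does. Her recipe cannot distinguish these cases. Free ATP tunes the receptor's Ca2+ sensitivity with an EC50 around 150 µM, and with no Mg2+ present, her 5 mM is saturating. A mutant with impaired inhibition can then shut down just like wild type. Another IP3 concentration would not resolve this.

The essential revision is to compare both lines again at 100 µM Na-ATP, still Mg-free and with 1 µM IP3. She should lose little peak activity. So little ATP buffers Ca2+ poorly, so she needs a chelator suited to each range, with free Ca2+ recalculated and measured for both ATP recipes.

Because the curve will move rightward, her series should include 0.05, 0.2, 1, 10, 30, 100 and 300 µM Ca2+, continuing upward if wild type has not declined. Most replicates belong on that decline. The 5 mM series remains useful as the second condition, showing whether any defect depends on ATP. She should then confirm any separation at 10 µM IP3.

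Each limb needs its own fit of open probability to Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p), with asymptotes A1 and A2, midpoint K and slope p. An elevated falling limb alongside normal activation would support a selective loss of inhibition.

She should also verify that the mutant stays shut without IP3, and examine intact cells at matched expression for increased agonist sensitivity, spontaneous puffs or slower puff decay. Abnormal cells with normal patches would cast doubt on the pipette conditions first.

The masking is known from few recordings at one site in type 1 homotetramers, so her site may indeed be dispensable. The paragraph should wait until she has checked at low ATP.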